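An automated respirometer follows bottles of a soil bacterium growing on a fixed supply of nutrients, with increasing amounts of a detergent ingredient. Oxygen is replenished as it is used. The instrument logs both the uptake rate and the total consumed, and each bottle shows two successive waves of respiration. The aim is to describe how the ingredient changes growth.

Within one metabolic phase, suppose oxygen use tracks biomass formed and substrate consumed, as heat does in calorimetry. With a negligible inoculum, biomass is proportional to cumulative uptake Q. Remaining substrate is proportional to Q0 − Q, where Q0 marks exhaustion.

Saturating kinetics give a specific growth rate of r0·(Q0 − Q)/(Q0 − Q + Qf), with maximal rate r0 and half-saturation constant Qf. The uptake rate is therefore

R = r0·Q·(Q0 − Q)/(Q0 − Q + Qf).

At small Q, the slope is r0·Q0/(Q0 + Qf). Thus r0 and Qf can rise together without altering early growth. The second wave's parameters do not enter this slope at all, so scoring it alone can miss large effects.

Accordingly, plot R against Q and fit each wave separately, carrying Q forward and omitting the transition. Evaluate matching waves where the control is half-saturated. Saturation there is x = Qf,control/(Qf,control + Qf,dose), and the scaled rate is y = x·r0,dose/r0,control. Report both for each wave against the control's (0.5, 0.5).

The proportionality is an assumption, so check it against biomass samples.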